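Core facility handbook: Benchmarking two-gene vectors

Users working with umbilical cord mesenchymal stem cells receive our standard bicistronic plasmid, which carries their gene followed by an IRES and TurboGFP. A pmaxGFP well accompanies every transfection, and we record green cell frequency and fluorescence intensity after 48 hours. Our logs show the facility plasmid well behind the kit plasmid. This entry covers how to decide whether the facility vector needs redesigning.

A logged percentage is the result of DNA entering cells, the reporter being made, and its signal exceeding autofluorescence. Anything that dims the signal can therefore resemble poor transfection. Merely exchanging the kit's GFP for the closely related TurboGFP costs both intensity and positives, so the logs cannot rank the backbones.

1. Transfer the entire gene-IRES-TurboGFP insert into the kit backbone in place of its GFP, preserving the translation start contexts. This is the essential step, because only identical reporters allow a fair comparison.
2. Confirm that TurboGFP occupies the same position in both. A first gene gives roughly two-thirds of single-gene expression, and a gene behind an IRES gives about a third as much as the first.
3. Transfect the cord cells with equimolar facility vector (A), rebuilt kit vector (B) and untouched pmaxGFP (C). Add a nonfluorescent plasmid well to define background.
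4. Repeat the full set on different days, because reagent, passaging and density can move results about twofold.
5. Work out each day's ratios for frequency and intensity. A/B reports the vector, and B/C reports the insert, including reporter position. The logged comparison, A/C, is their product and cannot separate them.
6. Keep the backbone if A equals B and both lie below C, since the insert then accounts for the deficit. If A lies below B, try the promoter and intron first, as they can alter expression severalfold.
7. Inspect the histograms. Positives that blend into the negative peak make the count sensitive to brightness. Report a delivery difference only after an independent assay, such as plasmid qPCR on isolated nuclei.

Support for the reporter effect is narrow, and aggregation of the kit's GFP is an unproven explanation, so measure B/C instead of applying a standard correction. Skip recloning when reporters already match or a user only needs confirmation that transfection worked.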